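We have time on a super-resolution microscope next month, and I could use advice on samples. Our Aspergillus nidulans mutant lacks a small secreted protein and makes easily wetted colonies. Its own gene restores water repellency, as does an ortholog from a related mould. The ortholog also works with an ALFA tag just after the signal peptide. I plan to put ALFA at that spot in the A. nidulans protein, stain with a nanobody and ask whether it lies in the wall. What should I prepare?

Prepare a water-repellency test first. Among small secreted fungal proteins, an identically placed tag can leave one ortholog working and inactivate another. The inactive fusion can still reach the normal compartment, so sharper images will not reveal the failure.

Put your new fusion into the mutant and test about three independent lines beside the untagged complement, the empty-vector mutant and the wild type. Match the signal peptide, regulatory sequences and host strain across constructs. You want droplets to bead as they do on the untagged complement.

If they soak in, compare fusion and untagged protein in culture supernatants. A scarce fusion calls for work on expression. For a well-secreted one, the first thing to try is another tag, position or ortholog, and your working ALFA ortholog is a ready surrogate.

Take a fusion that rescues to the microscope, together with an untagged staining control. Assign the protein to the wall if fractionation and blotting, with compartment markers, put the untagged native protein there too, and report any nanoscale clusters as features of the fusion.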